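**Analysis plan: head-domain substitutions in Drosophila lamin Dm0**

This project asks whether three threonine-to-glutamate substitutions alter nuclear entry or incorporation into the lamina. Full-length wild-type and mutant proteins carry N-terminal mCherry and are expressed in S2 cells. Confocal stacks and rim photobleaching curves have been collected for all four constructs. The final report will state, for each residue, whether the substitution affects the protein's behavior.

No substitution will be classed as inactive from these data alone, because the farnesyl anchor can keep defective lamin both at the rim and immobile. We will test wild type and all three mutants with the CaaX motif intact and with its cysteine changed to serine. Localization and recovery will be compared within each background, matching cell line, expression and compartment. Defects confined to nonfarnesylated protein will suggest compensation by the anchor. Since evidence for masking is sparse, each pair serves as its own check. Unpaired negative results will be reported as inconclusive.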